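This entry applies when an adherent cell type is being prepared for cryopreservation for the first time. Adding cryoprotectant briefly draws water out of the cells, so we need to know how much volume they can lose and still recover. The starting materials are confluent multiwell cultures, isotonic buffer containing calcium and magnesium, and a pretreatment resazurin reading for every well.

1. Make two series in that buffer, one with sucrose and one with NaCl, spanning 500–4000 mOsm/kg in increments of 500. One series cannot reveal solute dependence, and sucrose can damage endothelium more than nominally equivalent salt.

2. Weigh additions per kilogram of water and confirm by osmometry, because mismatches mimic solute effects. At molality m, sucrose contributes about m(1 + 0.095m) Osm/kg and NaCl contributes 1.85m to 2.0m.

3. Treat both sets together for 15 minutes, restore isotonic buffer, and reread after 24 hours of culture to capture delayed injury.

4. Normalize each final-to-initial ratio to identically washed isotonic controls, which accounts for growth and handling.

5. Overlay the curves. Agreement points to shrinkage injury. If they separate, recheck the solutions and look for detachment. Other laboratories' experience is inconsistent, so establish the pattern for each cell type.

6. Adopt an osmolality that both curves show is tolerated. Isotonic osmolality divided by this value gives the minimum relative osmotically active volume.

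7. Validate the full cryoprotectant procedure, since this assay covers neither swelling nor toxicity.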